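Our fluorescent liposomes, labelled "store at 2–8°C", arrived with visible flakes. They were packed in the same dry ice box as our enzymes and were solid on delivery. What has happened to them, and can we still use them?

They almost certainly froze on the dry ice. Ice crystals rupture the vesicles and crowd them together, so without a cryoprotectant they fuse and aggregate into flakes. I wouldn't use them for uptake, biodistribution or leakage experiments.

Photograph the vial and packaging, and ask the supplier for a replacement shipped separately on cool packs. Keep the vial refrigerated and dark meanwhile.

If you can't wait, salvage depends on where the dye is:

- A membrane label, such as DiI or rhodamine-PE, should still be in the lipid. Warm the sample above its lipid transition temperature and extrude 11 to 21 times through the original pore size. Recheck the concentration, since some will stay on the membrane.
- An encapsulated dye, such as calcein, has probably partly escaped. Extruding and desalting will clean the sample up, but won't restore the loading.
- Liposomes carrying antibodies or other proteins are best replaced, as heating and extrusion can damage them further.

After any rescue, compare the DLS size with the certificate of analysis. A diameter within about 10% and a PDI below 0.2 would be reasonable for pilot work. Vortexing the flakes away doesn't mean the original vesicles are back.

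Your enzymes should be fine if they were meant to ship frozen.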